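A veterinary microbiologist would naturally take a Campylobacter fetus isolate growing on 1% glycine for subspecies fetus. Yet I read that subspecies venerealis, which causes a notifiable cattle disease, can apparently tolerate slightly more than the rule allows, so some isolates get the wrong name.

A maize geneticist would likewise expect a fertility-restoring mutation in every fertile descendant. But some plants owe their fertility to new mutations elsewhere, and insisting on unanimity can eliminate the right gene. In both fields, what is usually true has become compulsory.

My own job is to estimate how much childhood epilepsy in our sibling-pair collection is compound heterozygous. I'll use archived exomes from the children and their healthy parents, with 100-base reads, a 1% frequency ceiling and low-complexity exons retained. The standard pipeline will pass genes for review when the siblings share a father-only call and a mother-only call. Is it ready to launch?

I've made something usual compulsory too, so the real exceptions will never reach review. A carrier parent miscalled in low-complexity sequence is my tolerant isolate or my discordant plant. Each such miss at a causal site leaves a family unsolved, pushing my estimate down by an amount I can't predict. Unlike those exceptions, though, mine is a measurement error, so I need the raw evidence more than a shifted cutoff.

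Before launching, I'll reverse the order. First comes every gene, known to cause disease or not, in which both siblings share at least two rare heterozygous coding or splice-region variants. Parental calls then supply rank and phase. Variants found in neither parent stay until I've viewed the family's alignments, with unrelated samples alongside to expose recurrent artifacts. I'll confirm segregation by Sanger sequencing before counting a family.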